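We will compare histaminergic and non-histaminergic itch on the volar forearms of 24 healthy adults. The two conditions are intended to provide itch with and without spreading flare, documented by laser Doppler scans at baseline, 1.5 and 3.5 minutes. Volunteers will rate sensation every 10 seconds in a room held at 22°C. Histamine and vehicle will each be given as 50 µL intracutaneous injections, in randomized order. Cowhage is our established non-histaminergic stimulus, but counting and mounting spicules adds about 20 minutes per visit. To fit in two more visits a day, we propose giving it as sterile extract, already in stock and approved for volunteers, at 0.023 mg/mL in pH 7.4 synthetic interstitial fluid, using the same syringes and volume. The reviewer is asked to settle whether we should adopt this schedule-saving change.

Your design needs cowhage to produce itch without spreading flare, so I'd ask whether that property survives the change in delivery. Some worries go quickly. The extract is sterile and approved, the fluid is at physiological pH, and your vehicle injection accounts for the needle and the 50 µL bleb. Matching the syringes and volume would even tidy the comparison with histamine.

What I can't dismiss is where the material ends up. Spicules deposit tiny amounts of the protease mucunain at scattered points around the epidermal nerve endings, and that is the setting in which cowhage gives itch with little or no flare. An injection spreads it through the dermis, among mast cells, vessels and the nerve fibers that drive axon reflex flare. A protease there could release histamine from mast cells or recruit those fibers directly. The itch could also become weaker or more stinging. These are risks I'm inferring, but the non-histaminergic label was earned by spicules and doesn't automatically pass to injected extract.

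Does the low concentration protect you? You would inject about 1.15 µg, but nothing you've given links that dose to an itch without flare, and approval for volunteers doesn't establish it. Nor would the vehicle help, since it lacks the protease. Your Doppler scans would reveal a flare, but only after you had spent the visits and lost the intended contrast. Validating the extract properly would take dose finding and an antihistamine comparison, which would eat into the saving of about eight hours across 24 volunteers, assuming one cowhage visit each.

I wouldn't adopt the change. I can't say the extract will produce flare, but I'm confident that the time saved doesn't justify that risk to your central comparison. Keep the spicules, and mount them in batches before the visits to recover some of the time.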